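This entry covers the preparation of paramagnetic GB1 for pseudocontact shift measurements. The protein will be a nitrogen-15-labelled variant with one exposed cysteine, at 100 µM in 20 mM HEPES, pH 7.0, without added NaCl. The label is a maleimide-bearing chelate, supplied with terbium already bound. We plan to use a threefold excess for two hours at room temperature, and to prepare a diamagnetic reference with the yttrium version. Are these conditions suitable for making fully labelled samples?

Yes, the standard maleimide protocol applies.

Dilute reagent and low salt are a problem when a tag is assembled on the protein by condensing free cysteine onto the two nitriles of 2,6-dicyanopyridine (DCP). On DCP-tagged GB1, 10 mM cysteine overnight converts neither nitrile without salt, and only one with 300 mM NaCl. That job calls for 0.5 M cysteine with 300 mM NaCl for 30 minutes, a recipe that also serves ERp29 and maltose binding protein, followed by a check for a 208 Da gain.

The chelate in this entry arrives complete. Its only reaction is the addition of the protein's thiol to a maleimide, which is fast at micromolar concentrations in low-salt buffer. There are no nitriles to convert.

1. Reduce the protein with DTT, because any cysteine tied up in a disulfide-linked dimer cannot be labelled.
2. Desalt into degassed 20 mM HEPES, pH 7.0. Leftover DTT, or any other free thiol, would consume the maleimide.
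3. Dissolve the label just before use, since maleimides slowly hydrolyse in water.
4. Add three equivalents promptly and leave for two hours at room temperature. Neutral pH and a small excess favour reaction at the thiol over reaction at lysines.
5. Measure the intact mass. Look for the addition of one chelate and the loss of the unlabelled species, which would otherwise contribute unshifted peaks to the spectrum.
6. Exchange into NMR buffer to remove free chelate, which can broaden the protein's signals.
7. Treat the yttrium sample identically, so that differences between the spectra reflect the metal.

Label both GB1 samples as planned, with a threefold excess in the low-salt HEPES buffer.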